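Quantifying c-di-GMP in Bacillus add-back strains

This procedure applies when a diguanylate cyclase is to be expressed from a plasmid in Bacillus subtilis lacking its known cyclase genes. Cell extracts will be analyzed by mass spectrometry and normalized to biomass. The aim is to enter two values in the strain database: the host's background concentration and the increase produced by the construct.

Most people would start with a catalytic mutant as the sole negative control. That can understate the background and exaggerate the increase. In cultured Shigella flexneri lacking intact cyclases, expressing such a mutant makes an otherwise near-normal pool undetectable. Laboratories' results conflict, and the effect isn't established in Bacillus, so check each host.

1. Prepare the host with empty vector, mutant and active enzyme, plus wild type with empty vector. Only having both controls reveals whether inactive protein moves the background.
2. Grow, induce and harvest them alike, because conditions affect the pool.
3. Determine the detection limit and enter nondetects as below it, because a missing peak is not zero.
4. Compare active with empty for the net increase, mutant with empty for the inactive protein's effect, and active with mutant for dependence on catalysis.
5. Confirm with a riboswitch reporter, so that the entry rests on independent assays.
6. Assign the background. Use either control if they match detectably. If both are undetectable, record the limit and leave their comparison open. If they differ, record both and use empty vector, since it adds no cyclase protein.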